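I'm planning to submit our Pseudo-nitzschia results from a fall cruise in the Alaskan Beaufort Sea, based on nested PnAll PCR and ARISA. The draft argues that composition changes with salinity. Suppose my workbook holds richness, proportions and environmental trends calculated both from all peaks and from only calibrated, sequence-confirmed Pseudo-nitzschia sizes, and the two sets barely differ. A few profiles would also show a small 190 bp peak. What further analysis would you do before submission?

These profiles record whatever the primers amplify, sorted by length, and in Alaskan water that commonly includes Fragilariopsis oceanica at 190 bp. Counting it as Pseudo-nitzschia adds a false species and reduces the real proportions. Because its share tends to be higher in colder, saltier water, it could even imitate a salinity pattern when it contributes enough signal.

Your workbook already answers that concern. Richness, proportions and trends barely change when only confirmed sizes are used, so your conclusions do not depend on the other peaks. I would finish in the ordinary way.

1. Keep the salinity analysis and its interpretation as drafted.
2. State in the methods that you calculated the results both ways and found close agreement, and put the existing comparison in the supplement.
3. Say which calculation each figure shows. Call the 190 bp peak F. oceanica wherever it is listed, and give its signal share separately from that of any unassigned peaks.

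None of this calls for new laboratory work or another model. Submit the paper with its original conclusions.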